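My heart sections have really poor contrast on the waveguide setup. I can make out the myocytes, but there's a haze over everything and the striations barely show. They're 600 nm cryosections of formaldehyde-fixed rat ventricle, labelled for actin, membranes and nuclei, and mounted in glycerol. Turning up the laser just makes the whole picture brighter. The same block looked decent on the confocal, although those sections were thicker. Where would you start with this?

I'd first suspect excess dye or leftover pickup solution. More power raises signal and background together, so compare the tissue with the bare chip beside it.

1. If the bare waveguide glows evenly, suspect free dye or membrane stain bound to the chip, as happens with CellMask, DiI and DiO. Wash three times for 10 minutes and remount. Before recording membranes, bleach through the waveguide until the background levels off, which usually leaves enough tissue signal. Use fivefold less membrane stain next time.

2. If the tissue is blurred or patchy, suspect poor contact. Collect fresh sections flat on poly-L-lysine and wash out the pickup solution in warm PBS.

3. If the glow extends beyond the waveguide, suspect stray light. Clean the input facet and recouple.

4. If unstained tissue is hazy too, it's autofluorescence, so move actin to far red.

Remount in PBS, since glycerol's higher index deepens the evanescent field. If striations remain faint, check a neighbouring thin section by confocal for staining and longitudinal orientation.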